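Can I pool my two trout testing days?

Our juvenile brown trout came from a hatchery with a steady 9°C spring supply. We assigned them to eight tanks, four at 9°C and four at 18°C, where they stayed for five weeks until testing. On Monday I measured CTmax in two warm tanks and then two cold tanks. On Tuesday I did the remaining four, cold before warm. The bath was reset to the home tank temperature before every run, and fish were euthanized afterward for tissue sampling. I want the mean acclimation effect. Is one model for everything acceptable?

Each trout went from 9°C stock into a single treatment and a single terminal trial, and that settles it. Your "warm then cold" describes your working day, and no animal went through that sequence.

Order becomes troublesome when the same fish is acclimated and tested warm, then cooled and measured again. Its CTmax can stay raised for weeks, whereas earlier cold seems to leave warm readings alone. Reversing the order for half the fish then only halves the error, so one would test cold first or extend the cold stay, and examine order at each temperature. Your cold fish had no warm spell, even at the hatchery, so none of that is needed.

Go ahead with `CTmax ~ temperature + day + log(mass) + (1 | tank)`. Tanks are the units you assigned to temperature, so keep that term and use small-sample degrees of freedom. Swapping the running order on Tuesday was a sensible way to balance time of day. The temperature coefficient, with its confidence interval, is the acclimation effect you want.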